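A laboratory social stress test is meant to provoke rumination so that treatments can be tried against it. I read that on a second visit it can fail to do so, possibly through familiarity, although heart rate still climbs.

Flavopiridol is likewise meant to hold a kinase down in zebrafish larvae. After days of dosing, its target's phosphorylation can return, perhaps by feedback, while heart defects linger. Both procedures lose their intended effect and keep a conspicuous side effect.

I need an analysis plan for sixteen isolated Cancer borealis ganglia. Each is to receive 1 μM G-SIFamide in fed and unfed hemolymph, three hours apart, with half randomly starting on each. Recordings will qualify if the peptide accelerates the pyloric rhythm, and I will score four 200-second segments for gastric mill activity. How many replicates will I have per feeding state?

I would have said sixteen, but half those recordings are return visits. My inclusion rule resembles taking the volunteers' pulse, since it tests a response other than the one I need. Depressed second scores would enter both groups and could bury a feeding effect.

This ganglion is indeed desensitized by one exposure to peptide in hemolymph, though how is unknown. Gastric mill activation stays low for hours while pyloric acceleration survives. I therefore have eight replicates per state, and can drop the second applications. I will classify segments by inferior cardiac neuron bursts lasting at least a second, reduce each ganglion's first exposure to one rhythmic fraction, and compare the two independent groups.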